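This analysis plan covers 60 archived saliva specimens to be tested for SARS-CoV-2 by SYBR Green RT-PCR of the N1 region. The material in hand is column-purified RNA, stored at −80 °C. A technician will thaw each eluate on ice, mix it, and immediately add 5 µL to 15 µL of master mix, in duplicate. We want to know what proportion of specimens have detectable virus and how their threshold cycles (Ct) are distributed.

Mix each thawed eluate and load it as planned. Mixing evens out the solution after freezing, so both duplicates receive representative RNA.

This step would need changing if crude saliva went directly into the reaction. In heated, buffered saliva spiked with inactivated SARS-CoV-2, resuspending the sediment just before transfer raises Ct and turns some positives negative. Such samples should stand for at least five minutes, with only the supernatant taken, although that prevents only some misses. Results differ between labs, so anyone adopting an extraction-free protocol should compare mixed and settled portions of the same spiked salivas.

Our specimens have already been through a purification column. The eluates contain no saliva sediment, so there is none for the technician to stir into the tip, and a waiting period would serve no purpose.

We will check the plate controls and melt curves, call each specimen by our usual criteria, and report the proportion positive with its confidence interval and the Ct distribution. Thawing, mixing and loading will proceed unchanged.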